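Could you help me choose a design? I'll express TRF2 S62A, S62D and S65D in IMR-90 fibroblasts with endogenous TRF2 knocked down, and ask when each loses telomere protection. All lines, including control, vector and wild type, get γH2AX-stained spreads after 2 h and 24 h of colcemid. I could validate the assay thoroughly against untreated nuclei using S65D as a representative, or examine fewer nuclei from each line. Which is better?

Validating on a representative assumes that the others keep the same schedule. That is risky when they are variants of the very component that governs the schedule. One variant can confirm that an early sample precedes a slow event, while the next has already passed through it.

Your short arrest reflects interphase only while mitotic deprotection retains its lag of roughly four hours. The Ser65 phosphomimetic needs prolonged arrest in human fibroblasts, so it would probably pass your validation. Some Ser62 mutants, though, appear to lose protection within 2 h. You would carry false reassurance over to them, overstating their interphase damage and understating their mitotic damage.

Take the second design. In each of three biological replicates, score 45 untreated nuclei from every line, plus 15 metaphases at 2 h and 30 at 24 h of 100 ng/mL colcemid. Once you've seen that knockdown raises nuclear foci and wild type rescues them, calculate each mutant's excess over wild type within each assay. An excess in nuclei means that some early foci may be inherited. An excess confined to 24 h permits the usual subtraction. An excess at 2 h with normal nuclei points to accelerated mitotic deprotection.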